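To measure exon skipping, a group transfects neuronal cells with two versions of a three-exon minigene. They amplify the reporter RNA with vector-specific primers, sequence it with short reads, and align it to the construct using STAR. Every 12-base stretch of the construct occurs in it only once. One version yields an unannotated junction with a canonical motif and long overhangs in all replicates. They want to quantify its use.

Start from how a split alignment arises. An aligner reports a gap when the score of the two matching pieces, minus the splice penalty, exceeds the best continuous score.

A spliced molecule meets this condition because sequence was removed. An unspliced molecule can also meet it if it carries mismatches and a similar copy nearby fits one end better. That second route invents reproducible introns in repeat-rich RNA, and it calls for screening flank similarity and genomic copy number.

Here, no 12-base stretch occurs twice in the reference, and the reads come from that construct. A long overhang therefore has no second copy to land on. The repeat route is absent, and the ordinary motif, overhang and replicate checks are appropriate.

Each junction read then represents a splicing choice. Let N be the reads supporting the new junction and C the reads supporting competing junctions at the shared splice site. Usage is N/(N + C). Calculate it for each replicate and compare the constructs, remembering that PCR can favor shorter products.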